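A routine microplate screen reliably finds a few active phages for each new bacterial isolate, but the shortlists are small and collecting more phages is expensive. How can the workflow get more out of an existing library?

I'd make the first pass more permissive, because a short screen at one low MOI misses slow or inefficient phages. Start by rechecking existing curves for late lysis or temporary dips, then screen at an MOI of 1 to 10 for 24 hours, with 1 to 5 mM calcium and magnesium. Score the area under the whole curve against the uninfected control and note lysis speed separately, since some phages lyse only after the control plateaus.

Spot the library on each isolate too, since some phages perform better on agar. Confirm hits from either method by diluting to single plaques, as high doses can kill without replication.

Passage weak hits on the new isolate for five to ten rounds, which often improves activity, and test them paired with your best phages, where they may delay regrowth. For isolates still poorly covered, try evolving a pooled mixture with the Appelmans protocol, or swap phages with another lab.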